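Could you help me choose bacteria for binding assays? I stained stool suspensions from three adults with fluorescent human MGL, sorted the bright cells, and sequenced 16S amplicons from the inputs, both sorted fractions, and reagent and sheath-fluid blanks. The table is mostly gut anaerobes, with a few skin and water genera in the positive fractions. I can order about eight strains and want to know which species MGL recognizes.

A shortlist based only on enrichment could miss real binders, because sorting can reveal cells too rare to detect beforehand. Rank the taxa well measured in your inputs, then separately list those undetected there but recurring in positive fractions across donors. Leave these unscored, since a pseudocount would decide their rank. Demote any found at similar levels in blanks or cell-matched negative fractions, but keep skin and water genera eligible, as even contaminating cells can bind. Order strains from both lists, and require staining to fall with 100 mM GalNAc and, separately, 10 mM EGTA.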